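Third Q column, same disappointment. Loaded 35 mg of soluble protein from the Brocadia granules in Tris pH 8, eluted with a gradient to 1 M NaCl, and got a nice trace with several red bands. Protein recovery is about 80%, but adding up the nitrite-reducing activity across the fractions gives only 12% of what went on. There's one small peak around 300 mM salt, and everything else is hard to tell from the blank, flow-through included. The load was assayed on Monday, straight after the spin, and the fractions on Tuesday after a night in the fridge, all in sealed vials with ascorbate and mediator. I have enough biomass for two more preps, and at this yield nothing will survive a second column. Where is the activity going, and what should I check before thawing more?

Most likely the column separated the enzyme from a partner, perhaps a cytochrome that relays electrons from the mediator. Overnight decay is also possible, since only the load was assayed fresh. Run these together on leftovers:

- Pool proportional amounts of every fraction, including flow-through, and concentrate on a 3 kDa filter. Restored activity suggests a partner or activity spread below detection. Add fractions to the 300 mM peak to find any that stimulate it.
- Reassay refrigerated load. If it has collapsed too, work anoxically and finish in one day.
- Assay load with 300 mM NaCl and matching Tris carryover. If that inhibits, exchange fractions into assay buffer.

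If nothing explains it, try a small portion of the next prep on gel filtration at pH 7, keeping some load alongside as an ageing control.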